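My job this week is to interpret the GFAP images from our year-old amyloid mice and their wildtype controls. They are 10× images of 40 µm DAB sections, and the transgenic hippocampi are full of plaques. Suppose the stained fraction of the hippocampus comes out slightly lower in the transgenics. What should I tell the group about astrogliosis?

Ordinarily I would read less GFAP area as no gliosis, but in plaque-laden mice the total can drop even as large clusters gain ground. I need a second number. I'll take the same thresholded masks, discard objects under 1400 µm² and remeasure, then tabulate total and clustered coverage for each mouse and subregion. Labs get different results here, so I'll check which way ours go, also trying nearby thresholds and halving and doubling the cutoff. If clustered coverage stays above wildtype, I'll show both numbers and say they support focal astrogliosis.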